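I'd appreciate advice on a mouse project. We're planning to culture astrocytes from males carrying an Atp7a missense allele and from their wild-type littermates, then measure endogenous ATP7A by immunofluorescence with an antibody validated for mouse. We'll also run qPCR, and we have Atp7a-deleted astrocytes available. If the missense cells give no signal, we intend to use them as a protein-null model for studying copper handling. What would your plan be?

Blot the astrocytes before adopting them as nulls. In human patient fibroblasts, some ATP7A missense variants give no convincing stain despite a normal Western band. Whether that extends to your cells and antibody isn't established, so it is worth checking.

Run equal amounts of missense, wild-type and deleted lysate together, and probe for ATP7A and a loading control. Do this even if qPCR is normal, since transcript doesn't demonstrate protein. If the band matches wild type, drop the null description. If it is missing while wild type is clear, proceed with them as cells lacking detectable ATP7A.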